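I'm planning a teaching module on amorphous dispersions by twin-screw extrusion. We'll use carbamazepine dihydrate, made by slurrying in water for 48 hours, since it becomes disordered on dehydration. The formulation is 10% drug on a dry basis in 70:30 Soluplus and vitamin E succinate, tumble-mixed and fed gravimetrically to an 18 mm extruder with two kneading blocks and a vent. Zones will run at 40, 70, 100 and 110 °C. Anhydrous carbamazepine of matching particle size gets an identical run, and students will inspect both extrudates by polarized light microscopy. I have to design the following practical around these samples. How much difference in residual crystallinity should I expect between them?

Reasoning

Why might the dihydrate do better? Losing water collapses its lattice and can leave disordered drug. That should dissolve into polymer more readily than intact anhydrous crystals. But the advantage is brief. Amorphous carbamazepine recrystallises readily, especially when warm and damp.

So where does the water leave in this run? I expect dehydration to be under way in the 70 °C zone and rapid by 100 °C. Is the drug already dispersed in a melt by then? Probably not. Soluplus has its glass transition near 70 °C, and vitamin E succinate melts at around 76 °C. Tumble mixing only puts particles next to each other. Much of the drug could dehydrate and become anhydrous crystals before kneading brings it into close contact with polymer.

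Could the short residence time rescue it? Partly, since some hydrate may survive to the first kneading block. Released water could also soften the polymer. But water speeds recrystallisation too, and this profile has no dedicated cool mixing stage before dehydration. The vent removes moisture without undoing crystallisation.

What happens to the anhydrous control? At 110 °C it is far below its melting point, so it must dissolve. The low loading and plasticised carrier help. Still, a brief pass may leave crystals. The former dihydrate would face much the same task, perhaps with finer particles. Polarized light would show birefringent specks in both and would resolve a modest difference poorly. Any crystallised vitamin E succinate would blur the comparison further.

I would expect little or no reliable difference, most likely with some residual crystals in both. I am moderately confident of the similarity and less sure of the absolute level. Build the practical around why a disordered intermediate can be lost during processing. Pilot both runs alongside a drug-free blank before writing the handout.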